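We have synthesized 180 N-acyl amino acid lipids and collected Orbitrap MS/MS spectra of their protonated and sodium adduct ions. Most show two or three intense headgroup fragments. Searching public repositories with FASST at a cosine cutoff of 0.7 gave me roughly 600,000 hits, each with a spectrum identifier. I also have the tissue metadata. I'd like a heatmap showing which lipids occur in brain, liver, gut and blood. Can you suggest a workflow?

Hold off on the heatmap until you have checked every score against the raw data. FASST works on simplified spectra, so a scan sharing your headgroup ions can probably pass while its other peaks disagree. With spectra like yours, be prepared to lose most hits, perhaps nine in ten, though you must measure your own loss. Browsing mirror plots cannot clean up a table that large.

1. Send all 600,000 identifiers to a spectrum resolver, or extract the scans by number from local files. Keep failed retrievals out of the counts.

2. Rescore each query and hit with nothing filtered out. This is the step that changes the answer most. Assign peaks one-to-one within 0.02 Da for high-resolution data, scale intensities the same way, and compute Σ(aᵢbᵢ)/√(Σa² × Σb²). Sum the products over pairs and the squares over all peaks.

3. Require a raw cosine above 0.7 and three or more matched ions, then refine those limits by viewing borderline cases. Your sodium adducts may give just two ions and need manual review.

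4. List the survival rate of each query. Some lipids may suffer far more than others, so you cannot simply scale down the original counts.

5. Run your library against established reference libraries with the same cutoffs, excluding putative entries. Sort matches into identical compounds, equivalent ions such as water losses, isomers and different structures. Report the share of retained hits whose query matches an isomer or different structure. This covers only known structures, so call it minimum ambiguity rather than a false discovery rate.

6. Now add the tissues and draw the heatmap, saying whether cells count spectra or samples. Compare it with the original version, and look for bias toward Orbitrap datasets.

An empty cell may reflect noisy or mixed spectra, and a filled one is provisional. Confirm key lipids alongside your standards under identical conditions, with retention times within 0.1 minutes and, if available, collision cross sections within 2%.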